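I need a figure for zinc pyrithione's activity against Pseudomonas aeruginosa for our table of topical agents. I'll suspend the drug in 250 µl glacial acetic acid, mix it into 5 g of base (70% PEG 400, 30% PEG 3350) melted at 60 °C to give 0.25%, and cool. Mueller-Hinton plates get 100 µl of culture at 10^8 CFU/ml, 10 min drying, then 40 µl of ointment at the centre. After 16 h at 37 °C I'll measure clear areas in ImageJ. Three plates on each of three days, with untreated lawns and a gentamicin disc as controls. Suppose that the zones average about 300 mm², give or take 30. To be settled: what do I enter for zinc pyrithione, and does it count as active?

Before assigning that zone to the drug, consider what else is in the spot. PEG can inhibit bacteria by drawing out water, but 40 µl spread through the roughly 1.2 ml of agar beneath a 300 mm² zone, assuming 4 mm depth, is only a few per cent. That might affect growth directly under the ointment, but is unlikely to clear a circle nearly 20 mm wide.

The acetic acid is much more serious. Your ointment contains about 5%, and brief mixing at 60 °C will not remove most of it. Each spot delivers roughly 2 mg, about twenty times the mass of zinc pyrithione. Across that same agar volume, this averages roughly 0.17%, with more near the centre early on. That is around the concentration that inhibits P. aeruginosa, and Mueller-Hinton agar is only weakly buffered. The acid could therefore produce most or all of your zone, particularly as zinc pyrithione is poorly soluble and this organism is relatively tolerant of it. Neither untreated lawns nor gentamicin will reveal this.

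Don't enter 300 mm² as zinc pyrithione activity or count it as active yet. Record “300 ± 30 mm² for the formulation containing about 5% acetic acid; drug contribution undetermined.” Run an identically prepared acid-plus-PEG ointment without drug, which I expect to give a substantial, possibly equal, zone. Credit the drug only if it clearly exceeds that control, and preferably obtain your table figure from an acid-free preparation with its own vehicle control.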